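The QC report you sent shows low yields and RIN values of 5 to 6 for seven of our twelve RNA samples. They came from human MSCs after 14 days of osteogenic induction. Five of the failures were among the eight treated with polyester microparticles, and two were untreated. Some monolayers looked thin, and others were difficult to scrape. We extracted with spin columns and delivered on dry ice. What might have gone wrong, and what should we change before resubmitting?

The likeliest problem is slow, incomplete lysis of the collagen-rich, mineralizing layer, which leaves RNases active, clogs columns and traps RNA on mineral. The thin wells may also have lost cells through peeling or death. Failures in five of eight treated and two of four untreated samples don't implicate the particles, and five good samples make shipping an unlikely cause.

First match each failure to its culture notes. Tough layers point to extraction, while thin ones call for a live/dead stain on spare wells, with and without particles.

For the repeat, rinse once with cold PBS and immediately add 1 mL of TRIzol per well of a six-well plate. Scrape in the reagent, bead-beat in two 30 second bursts with cooling between, and spin at 12,000 g for 10 minutes at 4 °C to remove mineral and debris. Phase-separate the supernatant with chloroform, add ethanol to the aqueous phase and load your column. Include DNase and elute in 30 µL.

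If layers are peeling, coat with collagen and change medium gently. If particles increase death, reduce the dose. Pool two or three wells where cells are sparse but healthy.

Please send two or three pilot extracts first, aiming for RIN 7 or higher. If the originals are irreplaceable and intended for sequencing, low-input ribosomal depletion libraries often work at RIN 5 to 6, provided all twelve are prepared alike.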